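Dear Mira,

Marker staining is meant to tell stem cell biologists whether their pancreatic progenitors will make insulin-producing cells. Yet cells bearing both standard markers can yield very few, possibly because they have been patterned partly towards intestine. Protocols must be judged on final yield.

Microbiologists use drug resistance to confirm that spores carry a plasmid encoding a fluorescent tag. Nearly all may be resistant while many stay dark, for unknown reasons, so fluorescence must be counted directly.

Both checks certify less than the job requires, and so overstate success. Now to your plan.

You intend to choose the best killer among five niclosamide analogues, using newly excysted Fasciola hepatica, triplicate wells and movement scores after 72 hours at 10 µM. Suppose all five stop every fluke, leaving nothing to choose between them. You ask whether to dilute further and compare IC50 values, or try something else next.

Stillness is your marker and death your final yield, so dilution could crown a compound that merely paralyses. Juveniles can survive for days, completely immobile, at a thousand times niclosamide's motility IC50, whereas the less potent triclabendazole kills. Neither completeness nor potency settles your choice.

Repeat the exposure, wash three times, and stain for 20 minutes at 37°C in darkness with fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL). Report movement as motility inhibition, and choose your killer by the fraction staining red without green.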